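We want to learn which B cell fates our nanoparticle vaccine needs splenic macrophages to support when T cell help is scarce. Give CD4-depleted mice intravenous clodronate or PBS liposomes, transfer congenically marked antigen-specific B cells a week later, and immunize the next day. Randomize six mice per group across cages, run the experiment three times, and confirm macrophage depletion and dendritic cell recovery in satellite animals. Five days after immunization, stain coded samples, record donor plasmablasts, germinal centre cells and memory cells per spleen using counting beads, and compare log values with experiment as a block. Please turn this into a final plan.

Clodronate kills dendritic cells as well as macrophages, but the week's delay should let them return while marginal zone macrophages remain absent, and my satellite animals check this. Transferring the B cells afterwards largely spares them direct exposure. They still enter a treated spleen, though, so I should ask whether the compartment they join is the same size in both groups. If it is smaller, every fate might look macrophage dependent. The schedule cannot tell me this. It has taken experiments with clodronate, still limited in number, to suggest that the whole splenic B cell pool can remain much smaller even after dendritic cells return. Not every laboratory sees that, so it needs measuring here.

I will run the three randomized, coded experiments on the proposed schedule with two additions. First, I will use the beads to count total B cells and report them separately. Second, unimmunized recipients of each liposome treatment, harvested alongside the rest, will show whether donor numbers follow the pool. If both shrink together, I will analyse log subset frequencies among B cells, blocked by experiment. If unimmunized donor counts match, I will retain counts, and otherwise I will divide by each treatment's unimmunized mean. Only a fall beyond the general loss will suggest a specific requirement.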